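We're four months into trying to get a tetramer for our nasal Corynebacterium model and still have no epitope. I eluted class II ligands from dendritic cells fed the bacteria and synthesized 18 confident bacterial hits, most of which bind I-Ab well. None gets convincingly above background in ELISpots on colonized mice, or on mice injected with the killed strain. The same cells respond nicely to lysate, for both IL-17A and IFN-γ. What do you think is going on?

I suspect T cells for your hits are too rare to see ex vivo. Colonization and killed bacteria both probably spread the response over many epitopes, so lysate can work while each peptide sits at background.

I'd expand those cells by immunizing with the peptides. Give two groups nine each subcutaneously, at 100 µg per peptide with 25 µg LPS in incomplete Freund's. On day 12, run an IFN-γ ELISpot on purified CD4s plus feeders, recalling separately with subpools of three (25 µg/ml each) and titrated killed bacteria, which tests natural processing. After subtracting medium counts, both responses should exceed those of adjuvant-only mice. Narrow positive pools down in new mice.

There are two other possibilities:

- The lysate response may be driven by innate cytokines, particularly IL-17A from γδ cells if you're plating unfractionated cells. Repeat with purified CD4s and naive feeders, including MHC II blockade and CD4s from naive mice.
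- Colonization may prime against other ligands, since elution favors abundant peptides that ionize well. Expand cervical node cells on lysate for 7 to 10 days, adding low-dose IL-2 from day three, then rest them and retest with peptides at 5 to 10 µg/ml.

If the response is class II dependent and no peptide passes, work from the T cells. Restimulate cells from colonized mice with lysate, fuse the blasts to BWZ.36 to make reporter hybridomas, and keep clones that recognize your strain but not an unrelated bacterium. Screen several against pools of a genomic expression library in E. coli, heat-killed and fed to antigen-presenting cells. Narrow positive inserts down with overlapping 15-mers. Allow a few months, and if the library gives nothing, screen lysate fractions and identify the active proteins by mass spectrometry. Include culture supernatant, since washed bacteria underrepresent secreted antigens.

Define cores with truncations and order tetramers for two passing peptides if affordable. Confirm that colonization primes those cells by tetramer enrichment from several colonized and sham mice, since ELISpot may miss them. If you need to track cells sooner and the strain is transformable, fuse 2W1S to a surface or secreted protein and use the existing tetramer, accepting that it reports on an engineered antigen.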